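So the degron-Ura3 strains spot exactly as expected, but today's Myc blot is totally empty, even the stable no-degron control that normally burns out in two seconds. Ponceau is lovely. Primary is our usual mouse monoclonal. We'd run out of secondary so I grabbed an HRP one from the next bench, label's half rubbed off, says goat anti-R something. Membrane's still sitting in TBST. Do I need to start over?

No, keep that membrane. The secondary is almost certainly anti-rabbit (or possibly anti-rat), so it missed your mouse primary. Good Ponceau staining and a blank positive control fit that nicely, and the primary should still be bound.

1. Borrow an HRP secondary clearly labeled anti-mouse.
2. Rinse in fresh TBST. You don't need to strip, and if you can't continue today, keep the membrane wet at 4 °C.
3. Incubate for an hour at room temperature at your usual dilution, typically 1:5,000 to 1:10,000 in 5% milk in TBST. Leave out azide, which inhibits HRP.
4. Wash three times for 5 to 10 minutes, add fresh ECL and start with a short exposure.

If the control comes back weak, or the membrane has been sitting for days, repeat the Myc primary overnight at 4 °C, followed by the secondary.

If it's still blank, mix a little diluted secondary with ECL and image it. No light means the substrate or HRP is dead. If it glows, try a fresh aliquot of primary, and only then rerun the gel with a lysate that has worked before.

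Once the control is back, take a longer exposure too, because the degron lanes may be faint for exactly the reason you hoped.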